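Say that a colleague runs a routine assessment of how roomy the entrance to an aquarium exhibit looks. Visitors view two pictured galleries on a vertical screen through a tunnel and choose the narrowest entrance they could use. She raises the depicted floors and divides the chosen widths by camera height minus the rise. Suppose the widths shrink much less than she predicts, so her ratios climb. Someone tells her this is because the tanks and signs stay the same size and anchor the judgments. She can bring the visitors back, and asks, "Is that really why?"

That explanation is possible, but it is not settled. Unchanged size cues could limit the change in width. Another possibility, also unproven, is that people scale width to the eye height they experience.

The weak point in her analysis is the denominator. Her subtraction assumes that viewers locate their eye level at the vanishing point. When a screen scene is viewed through a tunnel, perceived eye level can be well off that point, and it goes up as the floor does. Experienced eye height therefore drops by less than the floor rise. The mismatch can differ between scenes, so she should obtain a value for each visitor, gallery and floor.

1. Repeat the width judgments. Then, without altering posture or viewing geometry, hold the entrance at 90 cm.
2. Have each visitor place a thin horizontal line where their eye level seems to be. Take six to ten settings per condition, half beginning at the top of the screen and half at the bottom, and average them.
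3. Present the galleries in random order. Include a blank screen to show any bias that has nothing to do with the picture.
4. Measure h, the distance on the screen from that condition's entrance base up to the mean setting. Calculate subjective eye height as H = hD/d, with D the simulated distance to the entrance and d the distance from eye to screen. Log the setting's offset from the vanishing point separately.
5. Divide each judged width by H and also by geometric eye height. Use lengths for both terms or visual angles for both.
6. Compare conditions within visitors and present both ratios with confidence intervals.

She should count scaling to subjective eye height as supported only if that ratio is clearly the steadier one. If both drift, her next step is to examine size cues, for example by resizing or removing the tanks and signs.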